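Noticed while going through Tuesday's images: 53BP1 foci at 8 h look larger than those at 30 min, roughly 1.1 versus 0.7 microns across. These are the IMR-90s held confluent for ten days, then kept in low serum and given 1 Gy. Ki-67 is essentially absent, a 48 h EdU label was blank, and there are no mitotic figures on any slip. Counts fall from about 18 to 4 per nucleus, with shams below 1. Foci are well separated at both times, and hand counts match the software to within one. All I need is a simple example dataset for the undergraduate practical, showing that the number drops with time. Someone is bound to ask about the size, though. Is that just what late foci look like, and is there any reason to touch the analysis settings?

Yes, that's what late foci normally look like, and I'd leave the settings alone. Most breaks are repaired within a few hours, while 53BP1 keeps accumulating in the chromatin around those that remain. With well separated foci, matching hand counts and low shams, your drop from 18 to 4 is a good teaching dataset.

For the students, you could say: "Each focus is a patch of protein gathered around a break. Most disappear as the breaks are repaired, and the patches around the slower ones have had time to spread." Show both time points with the same display settings and a scale bar so they can compare for themselves.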